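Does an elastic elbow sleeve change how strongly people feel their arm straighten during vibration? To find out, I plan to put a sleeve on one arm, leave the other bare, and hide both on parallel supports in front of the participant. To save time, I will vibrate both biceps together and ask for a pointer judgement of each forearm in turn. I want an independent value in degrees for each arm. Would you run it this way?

I would change the posture, because those readings would not be independent. With aligned forearms, vibration on the opposite side trims the judged arm's illusion by something like a fifth. Anything the sleeve does to one arm's signal could therefore affect your control reading too.

Test each arm in separate trials, letting baselines recover, with the other forearm swung outward about 90° at matching elevation. This removes most of the cross-arm influence. Evidence is slim and covers only right-arm judgements, so confirm on each side that trials with and without opposite-arm vibration now give similar shifts.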